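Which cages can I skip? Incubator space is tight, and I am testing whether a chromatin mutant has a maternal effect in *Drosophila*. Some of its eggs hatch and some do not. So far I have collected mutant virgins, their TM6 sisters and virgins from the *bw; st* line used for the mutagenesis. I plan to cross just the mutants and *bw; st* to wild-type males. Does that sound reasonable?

Keep both controls and compare them with each other first. The *bw; st* parent may hatch only half its eggs, apparently through arrest before the first mitosis ends, which can hide your effect. Evidence is limited, so check yours. TM6 sisters alone can exaggerate the effect.

If they disagree, DAPI-stage embryos about 50 and 90 minutes after laying. Compare mitotic cycles with and without the parent's arrest class, removing it from every genotype, and report both. Look for controls that now agree while the mutant lags both. Arrest at the same stage needs outcrossing or rescue.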